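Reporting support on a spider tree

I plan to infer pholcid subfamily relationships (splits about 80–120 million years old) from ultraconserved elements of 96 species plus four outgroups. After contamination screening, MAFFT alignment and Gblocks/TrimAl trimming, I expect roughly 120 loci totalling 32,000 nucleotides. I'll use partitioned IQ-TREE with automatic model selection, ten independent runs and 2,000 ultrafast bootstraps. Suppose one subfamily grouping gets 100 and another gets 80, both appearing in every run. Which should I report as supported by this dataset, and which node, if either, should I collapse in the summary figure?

The ultrafast bootstrap measures how consistently resampled alignments recover a branch. Its values run higher than those of the standard bootstrap, so the usual threshold is 95, and the familiar cutoff of 70 does not apply. Independent runs all search the same alignment. Their agreement indicates that the search is finding a stable optimum, but adds no further evidence for a branch.

Resampling would not expose a systematic bias, so it is reasonable to wonder whether saturation or unequal base composition could produce the 100. That would need enough convergent change to outweigh the historical signal, typically on long or compositionally unusual branches. Here the loci are conserved, trimming removes much of their most variable flanking sequence, 96 species help to break up long branches, and the models allow for repeated substitutions. Those models generally do not accommodate composition shifts among lineages, but nothing you describe points to such a shift. At 80–120 million years, this possibility is no reason to withhold a statement of support from these data.

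Report the grouping with 100 as strongly supported by this dataset. Treat the one with 80 as unresolved and collapse it to a polytomy in the summary figure, even though it appeared in all ten runs. State in the legend that branches below 95% ultrafast bootstrap support were collapsed, and provide the fully resolved maximum-likelihood tree, with all values, in the supplement.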